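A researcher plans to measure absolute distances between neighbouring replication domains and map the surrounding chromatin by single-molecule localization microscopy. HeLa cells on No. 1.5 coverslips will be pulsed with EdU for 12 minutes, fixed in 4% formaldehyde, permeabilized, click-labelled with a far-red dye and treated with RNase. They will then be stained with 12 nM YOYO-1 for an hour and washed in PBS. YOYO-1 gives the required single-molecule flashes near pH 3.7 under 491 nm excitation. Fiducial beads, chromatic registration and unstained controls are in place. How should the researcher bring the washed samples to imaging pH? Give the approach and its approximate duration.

The quickest option is to replace the PBS with pH 3.7 buffer and wait a few minutes. Protons cross a permeabilized cell rapidly, so this would suffice to produce flashes. For absolute distances, however, the nucleus must also keep its dimensions.

Formaldehyde-fixed chromatin is a partly crosslinked, charged gel that can still move. Fixation links mainly proteins and leaves much of the DNA only indirectly restrained. Near pH 3.7, protein carboxyl groups and some bases become protonated, changing the charge balance and loosening base pairing. An abrupt exchange risks uneven shrinkage or local collapse, which would alter the very spacings being measured. Beads on the coverslip and chromatic registration would look perfect throughout, because neither reports deformation inside a nucleus. A gradual approach gives the network time to relax, although it cannot guarantee an unchanged endpoint.

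Prolonged acidity brings some depurination, but a few hours at room temperature, mostly at milder pH, should cause little, and the clicked dye is covalently attached. Some YOYO-1 will dissociate, which is expected, since transient binding underlies the flashes. Neither argues for hurrying. Glucose oxidase could supply a slow decline by generating gluconic acid, but its rate and endpoint depend on oxygen access and buffering, making defined exchanges easier to reproduce.

The researcher should therefore lower the pH on the stage in steps of roughly 0.3 to 0.4 units, using citrate-phosphate buffers of matched ionic strength and allowing about fifteen minutes each. Reaching pH 3.7 and settling will take approximately three hours. On the first coverslip, the same EdU foci should be imaged at low power before and after the ramp, to confirm that their separations hold within the required accuracy. Their localization data should be collected before acidification if the far-red dye relies on thiol switching, which works poorly in acid. Gradual acidification is probably the safer choice for preserving geometry, while the exact duration is a reasoned estimate.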